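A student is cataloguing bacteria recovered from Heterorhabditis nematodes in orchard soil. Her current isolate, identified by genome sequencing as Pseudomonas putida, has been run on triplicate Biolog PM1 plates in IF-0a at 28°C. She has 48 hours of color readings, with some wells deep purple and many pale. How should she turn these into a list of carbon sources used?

Begin with how color forms. Cells oxidizing a substrate pass electrons to a tetrazolium dye, which accumulates in its purple form. A reading is therefore roughly S = B + fR, where B is background, R is the color that substrate respiration would yield, and f is the fraction of that activity the fluid permits.

The negative control estimates B, so subtraction leaves fR. If f is small, usable substrates look negative, and subtraction cannot rescue them. That is the concern with Photorhabdus, which IF-0a is reported to inhibit and whose tested strains could not use inorganic nitrogen. Its carbon plates call for ammonium-free M9 with a little Casamino Acids.

This isolate, however, is P. putida, which assimilates ammonium and is routinely profiled in IF-0a. Sharing a habitat with Photorhabdus gives no reason to expect a small f.

She should therefore analyze the existing plates. At each time point, she subtracts well A1 from every other well on that plate, then lists substrates whose curves stay clearly above zero in all replicates. These support respiration, though not necessarily growth.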